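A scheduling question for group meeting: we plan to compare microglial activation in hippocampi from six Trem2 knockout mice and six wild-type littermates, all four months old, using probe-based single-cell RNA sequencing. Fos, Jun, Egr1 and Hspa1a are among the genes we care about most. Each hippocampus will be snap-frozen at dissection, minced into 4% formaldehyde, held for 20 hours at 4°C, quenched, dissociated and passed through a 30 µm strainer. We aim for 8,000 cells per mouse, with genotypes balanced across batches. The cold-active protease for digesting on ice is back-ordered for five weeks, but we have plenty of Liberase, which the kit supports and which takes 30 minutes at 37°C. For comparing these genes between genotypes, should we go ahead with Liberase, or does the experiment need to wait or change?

Warm digestion of living brain tissue can induce Fos, Jun, Egr1 and Hspa1a in microglia. Because Trem2 affects microglial responsiveness, that induction could differ between knockouts and wild types, and balancing batches would not remove it. The concern, however, requires cells capable of transcription when they reach 37°C. These samples will already have been snap-frozen, minced into 4% formaldehyde and fixed for 20 hours. Small pieces should be thoroughly fixed by then, and quenching does not revive them. A cold protease would therefore guard against a response that can no longer occur.

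Warmth might instead damage RNA or reverse crosslinks, but 30 minutes at 37°C is mild for fixed tissue, probe-based detection tolerates moderate fragmentation, and the kit supports this digestion. Nothing stated suggests that any such loss would favor one genotype. Expression could change between death and freezing, or briefly as fixative penetrates, but both groups pass through the same steps, and the later choice of enzyme cannot affect them.

The genotypes could also differ in microglial number or shape, and hence in recovery through digestion and the strainer. There is no stated plaque burden or injury in these four-month-old littermates to suggest markedly different tissue digestion, and no reason to expect the cold protease to recover fixed cells more evenly. Microglia will be a minority of the 8,000 cells, but an assumed 5 to 10% share gives 400 to 800 per mouse, a reasonable basis for comparing six animals with six. Batch effects are already addressed by the balanced design.

Confidence is high that digestion will not induce these genes, because fixation comes first. The experiment should go ahead now with Liberase, as planned.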